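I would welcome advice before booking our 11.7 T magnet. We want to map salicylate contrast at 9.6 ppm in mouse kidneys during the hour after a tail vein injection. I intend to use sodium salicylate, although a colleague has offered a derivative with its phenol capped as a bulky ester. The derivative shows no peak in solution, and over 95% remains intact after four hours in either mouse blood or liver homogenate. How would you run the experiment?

Inject the sodium salicylate, as you intended. A silent precursor deserves a comparison in animals when the body unmasks it within minutes. Aspirin is such a compound, and it can produce more kidney contrast than salicylate itself, apparently because delivery then matters more than activation. Your colleague's ester survives for hours in both blood and liver preparations. However well it reached the kidney, nearly all of it would still lack the exchangeable phenolic proton when your scan ended, so it needs no experimental arm.

Begin with a field map, an unsaturated reference and preinjection images at ±9.6 ppm. Apply 6 µT for 3 seconds, repeating every 10 seconds. Once you have confirmed that the dose is tolerated, give 100 µL of 300 mM sodium salicylate and switch between the offsets for 60–70 minutes.

For each +9.6 ppm frame, take one minus the ratio of saturated to unsaturated signal, and remove the average preinjection value. Smooth out motion with a moving average. Look for a few percent of renal enhancement, greatest around 30–40 minutes, with muscle remaining nearly flat.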